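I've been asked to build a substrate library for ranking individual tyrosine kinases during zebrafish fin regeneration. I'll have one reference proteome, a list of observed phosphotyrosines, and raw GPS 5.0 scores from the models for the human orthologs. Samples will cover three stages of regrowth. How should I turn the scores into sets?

I'll be truncating many rankings of the same items and hoping that the remainders differ. Wherever rankings agree at the top and diverge further down, a harsh cut preserves mostly duplicates.

These models might all prefer conserved sites resembling well-studied human ones. If so, a strict library would credit one kinase's activity in the fin to several bystanders.

On human data, GPS 5.0 tyrosine sets converge between false-positive rates of 15% and 4%, linking distant families. In fish that is only a suspicion, so I'll measure it. I'll build libraries at the 15%, 9% and 4% settings, divide intersection by union for every kinase pair, and count kinases with a partner at about 0.5 or above. I'll see whether those partners are relatives and, if fish annotation allows, whether widely listed sites collect more kinases. I'll keep the library with the lowest count that still covers enough observed sites, and rank its strongly overlapping kinases as groups.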